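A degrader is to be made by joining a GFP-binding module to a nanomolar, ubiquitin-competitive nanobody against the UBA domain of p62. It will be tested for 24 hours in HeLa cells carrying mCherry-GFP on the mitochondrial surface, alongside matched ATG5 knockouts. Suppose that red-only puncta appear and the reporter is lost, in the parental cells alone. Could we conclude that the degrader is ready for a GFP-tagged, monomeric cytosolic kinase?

One might fear that the loss has nothing to do with autophagy, but its absence in the knockouts would answer that. The difficulty is that the test cargo is already clustered, and the intended cargo is dispersed.

When a process needs many molecules close together, a crowded test substrate can supply the crowding and conceal a reagent's failure to do so. Autophagic capture needs a high local concentration of LC3-interacting motifs, which can come from the receptor's oligomers or from the cargo. A mitochondrion gathers many p62 molecules whatever their state, while a lone kinase depends on p62 remaining assembled. The test could therefore overstate the degrader's range, and a later failure might be blamed on the kinase.

Binding far from the polymerizing PB1 domain does not ensure that p62 stays assembled. One UBA nanobody breaks up its oligomers by an unknown mechanism, and degraders built from it clear mitochondria but fail on soluble reporters. Other binders may differ, so conclude only that this degrader works on mitochondria.

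Before moving on, run p62 by size exclusion with and without excess nanobody, using p62 K7A/D69A to mark the disassembled position. Also test soluble mCherry-GFP, with p62 fused directly to the GFP-binding module as the positive control. If p62 shifts toward the mutant and only the direct fusion clears the soluble reporter, find a binder that preserves oligomers for the kinase.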